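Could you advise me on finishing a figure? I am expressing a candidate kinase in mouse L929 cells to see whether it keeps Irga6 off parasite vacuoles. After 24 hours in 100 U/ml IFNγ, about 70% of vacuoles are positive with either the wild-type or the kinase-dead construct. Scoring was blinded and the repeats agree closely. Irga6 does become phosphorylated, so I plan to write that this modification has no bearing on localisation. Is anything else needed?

Yes, test much weaker priming and measure brightness before you write that. At 100 U/ml there may be enough unmodified Irga6 to coat vacuoles despite real inhibition. Your 70% could already be the plateau, and it counts thin and thick coats alike, however carefully you blind it.

1. Give control cells 0, 0.1, 0.3, 1, 3, 30 and 100 U/ml for 24 hours, then measure Irga6 abundance and loading.
2. Take the weakest dose that loads reliably, another on the upslope, and 100 U/ml. Around 0.3 U/ml is a reasonable first guess, although it has little evidence behind it.
3. Run wild-type, kinase-dead and vector cells at each dose, checking total and phosphorylated Irga6.
4. Pick 20–40 vacuoles per sample in phase contrast. Quantify Irga6 minus background, keeping exposure identical and unsaturated.
5. Calculate 1 − (wild-type mean / control mean) within each repeat, and estimate an interval across repeats.

If only the active kinase dims the coats, and mainly at low doses, your original conditions probably concealed its effect. If brightness matches all along the upslope, report the negative.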